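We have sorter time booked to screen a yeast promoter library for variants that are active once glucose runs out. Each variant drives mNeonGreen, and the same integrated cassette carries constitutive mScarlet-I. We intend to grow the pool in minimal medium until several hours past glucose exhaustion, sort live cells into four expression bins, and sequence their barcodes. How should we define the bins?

Bins are normally drawn on green divided by red, but here that would partly sort your library by intracellular pH. After glucose exhaustion, a fraction of cells becomes very acidic. Their mNeonGreen fades while mScarlet-I holds up, a difference that the similar pKa values in standard tables conceal. A single variant can then land in both high and low bins without any change in transcription.

Reclone the library to drive mScarlet-I, remove the constitutive red gene, and set your bins on this quantity:

Expression = red fluorescence height / forward-scatter height

Scatter supplies a rough size correction. Avoid using mNeonGreen as the new denominator, because acidic cells would then crowd your top bin.

Before sorting, test a promoter with a known stimulus in the new cassette. Also grow constitutive red and green strains to glucose exhaustion. Red should track scatter and give a single normalized peak, whereas a split in green points to the artifact. On the day, gate out doublets and budded cells before drawing the four bins, and retest your hits individually afterward.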